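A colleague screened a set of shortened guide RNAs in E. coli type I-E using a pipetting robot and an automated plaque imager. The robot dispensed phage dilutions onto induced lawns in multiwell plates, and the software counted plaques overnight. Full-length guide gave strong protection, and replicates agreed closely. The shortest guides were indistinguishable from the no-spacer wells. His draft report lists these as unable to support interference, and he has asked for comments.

Retest the apparently inactive guides by plasmid transformation, inducing cas genes and guides before the cells are made competent. The imager counts precisely, but it still counts plaques, and these can conceal weak interference completely. Repeated infection probably overwhelms a defence that could still stop a plasmid from establishing in one cell. The large window seen with the full-length guide does not guarantee sensitivity to weak ones.

Use a compatible vector in three versions: empty, carrying the protospacer with a working PAM, and carrying that target with a known seed escape mutation. Electroporate about 10 ng of each into at least three independent batches per strain, including full-length and no-spacer controls. After selection, score log10(empty/target) from colonies per microgram and subtract the no-spacer baseline. Expect about 2 for full length, with escape matching empty everywhere.

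Credit any reproducible, target-specific decrease as activity. Report interference as undetectable only where the confidence interval spans zero but rules out about threefold, a provisional limit. The assay's advantage is thinly documented, so verify it with a known weakened control, such as a suboptimal PAM.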